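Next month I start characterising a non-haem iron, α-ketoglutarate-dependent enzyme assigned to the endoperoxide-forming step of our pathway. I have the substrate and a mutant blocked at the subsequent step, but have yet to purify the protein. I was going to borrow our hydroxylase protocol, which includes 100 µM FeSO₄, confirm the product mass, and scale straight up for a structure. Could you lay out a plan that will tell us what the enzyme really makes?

The most important change is to make your main assay one with no added iron. Under your borrowed conditions, NvfI turns asnovolin A into a hemiacetal instead of the endoperoxide it makes in the fungus. The hemiacetal has the predicted mass and can be isolated, so nothing in your proposed workflow would look like a failure. If free Fe(II) is responsible by opening the newly formed O–O bond, your product could suffer the same fate. Unsupplemented NvfI gives mostly endoperoxide.

First, purify your protein in buffers containing no EDTA. You want to preserve any metal that comes along with it, which for NvfI is enough to support catalysis.

Second, grow the blocked mutant and extract the intermediate it accumulates. This is your reference for what the enzyme makes in the cell.

Third, combine about 10 µM enzyme with 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5. Allow 2.5 hours at 30 °C.

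Fourth, run two companions from the same mixture, one with 100 µM FeSO₄ and one with 1 mM EDTA. The former shows whether the supplement changes your product. The latter tests the need for metal, which an enzyme can have even when you add none.

Fifth, analyse all three beside the mutant extract using one LC–MS gradient. Overlay the traces at the expected mass and compare retention times. Treat a peak with the right mass at the wrong time as a different compound, however large it is.

If nothing forms without the supplement, your protein may have kept too little metal. My first attempt would be one iron per enzyme, about 10 µM, though I can't promise that it will work. Check any product against the mutant extract again.

Finally, choose the preparative conditions. Use the full supplement only if both reactions yield the same compound, and otherwise solve the structure of the one made without it.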